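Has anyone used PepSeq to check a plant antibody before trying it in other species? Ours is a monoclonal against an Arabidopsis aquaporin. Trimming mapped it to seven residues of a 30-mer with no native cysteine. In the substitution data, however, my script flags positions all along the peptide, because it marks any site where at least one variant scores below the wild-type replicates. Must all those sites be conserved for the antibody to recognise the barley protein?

Probably not. Look at which replacements triggered the flags. Putting one cysteine into a peptide that had none tends to depress PepSeq enrichment at any location, so do not expect dimers to boost it. Because a full scan puts cysteine everywhere, your rule can make the entire peptide look essential. Other changes in the flanks also produce sizeable gains and losses, without a reliable pattern by amino acid.

Plot the variants outside your seven residues, grouped by replacement, against the wild-type range. Take the median of cysteine-variant Z divided by wild-type Z to measure the general loss, and read the remaining scatter as context effects. Support for this pattern is still narrow, so see whether your plot agrees.

Then change the script to require that most replacements eliminate binding. For a strongly enriched parent, a workable cutoff is mean Z under 5 for 12 or more of the 19. Those positions should sit within your trimmed region. Compare them with barley first, and then test the barley protein directly, because peptide behaviour may not carry over to folded proteins.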